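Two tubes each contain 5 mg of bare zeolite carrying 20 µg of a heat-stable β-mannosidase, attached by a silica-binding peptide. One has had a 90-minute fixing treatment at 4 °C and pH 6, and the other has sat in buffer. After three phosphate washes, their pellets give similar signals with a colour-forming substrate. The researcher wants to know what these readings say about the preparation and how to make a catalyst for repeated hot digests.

Write the pellet's activity as P + R, where P is permanently retained and R is reversibly bound. Phosphate removes neither, so the readings cannot reveal P. Betaine displaces the peptide, moving R into the eluate. Provided activity is conserved, the permanent fraction is therefore pellet activity ÷ (pellet activity + eluate activity).

Next consider what creates P. Glutaraldehyde links amines, and bare zeolite has none, so P requires a network among the proteins. Sparse coverage, cold and mild acidity probably slow its growth. At the customary 0.5%, R can be about half the total, and even 3% can leave some.

It follows that the dose should be high. Suspend the pellet in 100 µL of 10% glutaraldehyde, rotate for 1.5 hours at 4 °C, and wash three times. Measure R using three five-minute extractions with 1 M betaine, pH 6, at room temperature. The untreated tube should release its enzyme.

The evidence for exactly 10% is narrow. Given spare material, titrate from 0.5% to 10% and take the lowest dose that eliminates R while preserving activity.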